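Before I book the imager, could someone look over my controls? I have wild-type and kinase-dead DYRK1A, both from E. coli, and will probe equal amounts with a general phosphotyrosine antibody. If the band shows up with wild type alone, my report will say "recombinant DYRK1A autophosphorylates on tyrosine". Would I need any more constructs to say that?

A phosphotyrosine band that disappears when a bacterially made kinase is inactivated shows that the phosphorylation depends on that kinase's own activity. That is your whole claim, so your two constructs are enough.

An extra one becomes necessary when someone wants to pin a band on a particular residue. For example, the phospho-HIPK2 (Tyr361) antibody is used as a reporter of DYRK1A Tyr321, yet it also picks up the Y321F form of the truncated rat protein made in bacteria. Dead enzyme is missing all its autophosphorylation and cannot reveal this, so a residue claim calls for the tyrosine-to-phenylalanine mutant on the same blot.

You are using a general phosphotyrosine antibody and naming no position. Your sentence holds whichever tyrosines contribute, and a site mutant would leave it unchanged.

Put the two samples on one membrane, verify loading with a total-protein stain, and image them at the same exposure. If wild type alone has a band at the expected size, use your sentence as it stands.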